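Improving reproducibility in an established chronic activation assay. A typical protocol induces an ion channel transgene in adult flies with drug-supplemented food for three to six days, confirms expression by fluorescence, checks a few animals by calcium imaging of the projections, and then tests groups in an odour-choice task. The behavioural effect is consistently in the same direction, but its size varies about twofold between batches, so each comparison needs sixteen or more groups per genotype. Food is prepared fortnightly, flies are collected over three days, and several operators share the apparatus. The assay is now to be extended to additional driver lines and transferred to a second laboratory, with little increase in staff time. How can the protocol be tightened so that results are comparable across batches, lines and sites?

Standardise drug exposure first, since induction time and food age are the likeliest sources of variation. Fix induction at one duration, such as five days, after a single pilot to find where the effect plateaus. Make drug food weekly from frozen aliquots, adding the drug below about 60°C and storing it cold and dark. Collect flies within 24 hours from density-controlled bottles, and transfer them to fresh food every two days.

Run each batch as a complete block, with induced flies, vehicle-fed siblings, a drug-fed genetic control and your established line as a reference. Have each operator test every condition in random order, blind, with odour sides alternated. Fix the time of day, starvation, temperature, humidity and measured airflow, and prepare odours fresh.

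To recover staff time, replace routine calcium imaging with quantified fluorescence in about five flies per batch. Analyse differences from same-day controls, with batch as a random effect. Your existing records may already show whether food age or operator matters most.

Validate each driver once at your chosen duration, including the established one, by counting spikes against injected current in about ten cells per group. Projection imaging can mislead, since days of NaChBac in Kenyon cells can nearly abolish spiking while axonal calcium recovers. Other channels and cells may differ. If you can't patch, image cell bodies, including non-responders. If firing falls, choose another activator.

Send the second laboratory the same stocks, drug lot and food recipe, plus a short handling video, and run three reference batches at both sites against agreed acceptance limits. Reduce group numbers only once the variance has fallen, favouring several small batches over one large one.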